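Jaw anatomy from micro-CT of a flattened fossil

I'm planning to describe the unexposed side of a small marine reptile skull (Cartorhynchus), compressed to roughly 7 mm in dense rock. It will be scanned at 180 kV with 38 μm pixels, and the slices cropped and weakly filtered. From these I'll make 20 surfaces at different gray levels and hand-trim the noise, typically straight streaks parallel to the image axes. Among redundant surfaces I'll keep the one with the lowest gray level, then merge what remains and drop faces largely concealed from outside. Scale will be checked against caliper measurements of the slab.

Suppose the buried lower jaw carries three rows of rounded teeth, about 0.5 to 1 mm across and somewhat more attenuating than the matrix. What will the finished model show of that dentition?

The model should show three rows of rounded teeth on the buried jaw, with their arrangement, approximate sizes and general crown shapes recognisable. Fine surface texture and the narrowest gaps between teeth will be less reliable.

At 38 μm per pixel, each tooth spans about 13 to 26 pixels. Even if the effective resolution is two or three pixels, that is ample for a rounded crown, and weak filtering will not erase it. The contrast is modest, but with 20 gray levels some surfaces should fall between matrix and tooth values, even where those values drift across the specimen. Hand-trimming poses little threat, because domes arranged along a jaw look quite unlike straight streaks following the image axes.

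The step that might seem to endanger buried teeth is the removal of concealed faces. However, concealment is judged on the digital model, after thresholding has removed the rock. A crown that was covered only by matrix is then an outer surface and will be kept. What goes is mainly internal geometry, such as nested duplicate surfaces, pulp cavities and roots enclosed in bone. Any part of a crown pressed tightly against another bone may be lost from view, but it can still be followed in the slices.

Keeping the lowest gray level among redundant surfaces favours the fullest outline. This helps retain faint teeth, while making them slightly plump, by roughly a pixel or two at each edge. Crowns that nearly touch may therefore be joined at their bases, although their summits should remain distinct. The caliper check will confirm overall scale, and precise crown diameters are best measured on the slices.

You should be able to describe the rows and count the exposed crowns from the model, bearing in mind that their positions are those of the flattened skull.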